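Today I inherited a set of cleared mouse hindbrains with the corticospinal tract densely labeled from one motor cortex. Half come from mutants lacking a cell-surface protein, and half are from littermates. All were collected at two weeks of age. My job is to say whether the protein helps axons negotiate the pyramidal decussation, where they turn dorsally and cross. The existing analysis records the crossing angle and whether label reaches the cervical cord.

Both scores could pass a mutant in which many axons stop at the decussation, as long as some continue correctly. I need to see whether the bundle thins.

Blind to genotype, I will divide its greatest width within a fixed, unbranched stretch beyond the turn by its width at the turn, then compare littermates, including animals with cervical label. If the ratio drops, I will inspect both widths and look for endings at the turn. This measure is borrowed from one frog pathway, so I will first check its consistency in controls.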